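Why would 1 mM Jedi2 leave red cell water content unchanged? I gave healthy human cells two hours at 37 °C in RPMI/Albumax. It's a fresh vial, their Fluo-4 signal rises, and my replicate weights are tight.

Most likely, two hours is too early. In RPMI/Albumax, dehydration with 1 mM Jedi2 can take about six hours to become detectable, although Fluo-4 brightens within minutes. RPMI contains only about 0.4 mM calcium, which probably limits Gardos channel opening, and water leaves only as potassium loss outpaces sodium entry through Piezo1. Jedi2 is also a weak agonist, Albumax may bind some compound, or too few cells may respond to shift a bulk weight.

Onset may vary, so sample at 0.5, 3, 6 and 24 hours with matched vehicle. Compare with 30 minutes in albumin-free HEPES saline containing glucose and 2 mM calcium, including 1 µM Yoda1 and 1 µM A23187 as positive controls. Early shrinkage only in saline implicates the medium.

If late samples are unchanged, measure cell sodium and potassium, since equal and opposite changes would explain constant water, and check Fluo-4 by flow for a responding minority. If you simply need dehydrated cells, use Yoda1 in that saline.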